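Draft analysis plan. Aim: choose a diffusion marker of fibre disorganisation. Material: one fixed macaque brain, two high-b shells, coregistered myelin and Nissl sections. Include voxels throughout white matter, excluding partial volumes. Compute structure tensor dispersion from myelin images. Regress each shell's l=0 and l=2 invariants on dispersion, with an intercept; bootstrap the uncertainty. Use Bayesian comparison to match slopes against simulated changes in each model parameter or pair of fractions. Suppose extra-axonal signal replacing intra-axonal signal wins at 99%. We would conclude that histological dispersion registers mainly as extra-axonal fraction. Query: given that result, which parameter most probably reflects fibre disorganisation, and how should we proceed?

What should pure disorganisation do to these invariants? Spreading the same fibres over more directions lowers l=2. It leaves l=0 unchanged, because the spherical mean doesn't depend on orientation. Replacing intra-axonal with extra-axonal signal lowers both at high b. So the winning model probably reflects a negative l=0 slope, which dispersion alone cannot produce.

Where could that slope come from? The regression compares voxels throughout white matter. Coherent tracts such as the callosum may be more densely packed than regions where fibres fan or cross. Dispersion and axonal fraction can therefore vary together. A regression with one predictor assigns both effects to dispersion, and the intercept doesn't prevent that.

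Doesn't 99% settle it? No, because it only ranks the candidates offered. I see single parameters and pairs of fractions, but no joint change in dispersion and fraction. If both change, fraction exchange could win decisively because it alone moves both invariants. Bootstrapping would simply reproduce that bias.

Could something else explain it? Partial volumes are excluded. Fixation alters diffusivities, but it doesn't make the spherical mean depend on orientation. Modest registration errors and measuring dispersion in a plane should mainly weaken the association. Covarying tissue composition remains my best explanation.

Which parameter would I choose? Orientation dispersion still most probably reflects disorganisation, with extra-axonal fraction tracking an accompanying difference in packing. I am sure of the geometry and fairly confident about the confounding. I would refit with myelin stain fraction and Nissl cell density as covariates, using the sections you already have. Since those are imperfect measures of packing, I would also allow a joint dispersion and fraction candidate. I expect the l=0 slope to shrink while an l=2 effect remains. Until that test is done, I would withhold the extra-axonal conclusion.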